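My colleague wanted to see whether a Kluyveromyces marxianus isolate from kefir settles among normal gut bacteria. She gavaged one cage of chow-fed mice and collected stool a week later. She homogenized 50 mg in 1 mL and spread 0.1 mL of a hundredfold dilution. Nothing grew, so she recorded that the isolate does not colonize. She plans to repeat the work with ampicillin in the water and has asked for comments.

These plates cannot distinguish clearance from modest carriage. CFU/g equals colonies × dilution factor × homogenate volume ÷ (plated volume × grams of stool), so one colony represented 20,000 CFU/g. Undiluted plating would lower that limit to 200.

For scale, Candida glabrata can persist for three weeks at around 10³ CFU/g of cecum in untreated mice after one dose of 10⁸ cells. Support for that comes from just one facility, and rapid clearance elsewhere remains unexplained. A kefir yeast may behave differently again, so she must test it locally.

Ampicillin should wait, because it would disturb the very bacteria in her question. She should repeat on plain water across several cages, with saline controls housed apart. She should plate undiluted homogenates on days 1, 3, 7, 10, 14, 17 and 21, finish with the cecum, and report the fraction positive with log CFU/g.

A lasting plateau in most mice, with negative controls, would support carriage. Blank plates despite a viable inoculum and sensitive plating may well mean that the mice clear this yeast.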